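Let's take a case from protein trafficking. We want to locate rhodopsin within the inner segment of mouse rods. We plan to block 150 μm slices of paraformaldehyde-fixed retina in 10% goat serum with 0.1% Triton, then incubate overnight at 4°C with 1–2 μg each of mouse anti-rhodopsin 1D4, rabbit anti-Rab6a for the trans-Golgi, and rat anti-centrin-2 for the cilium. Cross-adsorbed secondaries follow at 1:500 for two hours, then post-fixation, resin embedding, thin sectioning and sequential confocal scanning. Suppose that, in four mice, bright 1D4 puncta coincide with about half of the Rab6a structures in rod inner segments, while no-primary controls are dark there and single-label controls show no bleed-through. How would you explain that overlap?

Rods continually make rhodopsin in the inner segment and send it through the Golgi towards the cilium, so you have good reason to expect it in Rab6a compartments.

With a mouse primary on mouse tissue, I would consider secondary binding to endogenous IgG, but your dark no-primary controls exclude that as the source of bright puncta. Cross-adsorption and the clean single-label controls likewise make channel cross-talk unlikely.

Chance superposition is another possibility in such a narrow compartment. However, rhodopsin label would have to fill much of the Golgi region to hit half the structures accidentally. Discrete puncta in thin sections make that unlikely, although confocal imaging cannot separate a Golgi membrane from an immediately adjacent vesicle.

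Finally, the densely packed outer segments can exclude and soak up 1D4. That could make you miss weak inner segment sites, but it would not create bright puncta on Rab6a structures.

I would explain the overlap as newly synthesised rhodopsin passing through the trans-Golgi and associated Rab6a-positive carriers on its way to the outer segment. The unlabelled half may hold less rhodopsin or other cargo, so treat the fraction as approximate. The overlap locates rhodopsin without showing that it binds Rab6a or needs it for transport.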